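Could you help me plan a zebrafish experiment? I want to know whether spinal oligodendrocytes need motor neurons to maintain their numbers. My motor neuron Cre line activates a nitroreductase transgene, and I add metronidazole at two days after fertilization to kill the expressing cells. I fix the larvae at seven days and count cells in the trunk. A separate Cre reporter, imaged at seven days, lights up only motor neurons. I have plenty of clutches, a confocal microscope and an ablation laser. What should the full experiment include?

Begin by finding out which cells are vulnerable on day two. Your day-seven images cannot settle that, because a recombined cell can lose detectable fluorescence, and a separate reporter need not match nitroreductase expression. If glial precursors are killed directly, their loss could look like dependence on motor neurons.

1. Image untreated reporter larvae at two days, covering the segments you will count. Use antibody enhancement and cell type markers, with Cre-negative siblings to set the background. Treat every labeled population, however dim, as a possible target. This step matters most, although label alone does not prove that a cell will die.

2. Fix treated larvae and controls every day from dosing through day seven. Stain for dying cells and look for gathering microglia or macrophages. Corpses are cleared quickly, so a late wave of death could escape both an early check and the final one.

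3. Count survivors of each major population over a fixed length of cord, using markers independent of the reporter. Report 100 × ablated count / control count, with metronidazole-treated Cre-negative siblings as controls. Judge specificity using populations that were unlabeled on day two.

4. Remove motor neurons without this driver, for example by laser in an independently marked line. Match the age and extent of the lesion as closely as you can, and count oligodendrocytes again.

5. If you find an unintended target, ablate it alone. Attribute the oligodendrocyte change to motor neurons when step 4 reproduces it and this lesion does not. If the oligodendrocyte lineage is itself labeled, your conclusion will have to rest on the independent motor neuron lesion.

The evidence for fading label and delayed death is limited and comes from a mouse driver used with a different killing system. Let your own images and daily series establish whether either occurs in your fish.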